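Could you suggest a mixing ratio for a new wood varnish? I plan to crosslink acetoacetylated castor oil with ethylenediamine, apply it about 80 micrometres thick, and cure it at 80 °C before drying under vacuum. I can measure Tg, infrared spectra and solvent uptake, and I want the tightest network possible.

The open choice is how hard to drive the reaction, and the strongest setting often loses product to a competing process. Bacteria can yield fewer mutants under heavy ultraviolet exposure than under light exposure, probably because too few survive.

For you, a lavish feed would leave dangling amines. If these react unproductively, drying will not complete the network, and you might wrongly blame the oil.

In polyglycerol, excess 1,3-diaminopropane lowers Tg even after stripping, probably by cyclizing onto its own enamine as a non-crosslinking aminal. Ethylenediamine could close a five-membered version, though that is only a suspicion. Begin at 1.0–1.2 amine groups per acetoacetate, and compare 1.5, 2, 2.5 and 4 alongside a long ether diamine. Falling Tg and rising solvent uptake with ethylenediamine alone would support the suspicion. Take the ratio that swells least, or switch to the longer spacer.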